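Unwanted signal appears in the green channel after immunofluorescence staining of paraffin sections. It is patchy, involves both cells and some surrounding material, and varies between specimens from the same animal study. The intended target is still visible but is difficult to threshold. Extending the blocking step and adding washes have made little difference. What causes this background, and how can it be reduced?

This is most likely tissue autofluorescence, which blocking and washing cannot remove. Confirm it by imaging a dewaxed, retrieved section without antibodies at the same settings. The pattern suggests the source:

1. Formalin-induced fluorescence affects cells and matrix, and varies with fixation time. Standardise fixation to about 24 hours. For existing blocks, try fresh 0.1% sodium borohydride in PBS for 10 minutes before blocking, although results vary.
2. Red cells, collagen and elastin give bright discs and fibres. A quencher such as TrueVIEW helps, as does perfusing future animals with PBS.
3. Lipofuscin forms granules visible in several channels. Apply 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining, then rinse well. It can add far-red background, which TrueBlack reduces.

The most dependable improvement is usually to move the target to a far-red fluorophore such as Alexa Fluor 647, where tissue is much darker. Test this with and without quencher on your worst specimen, then treat all specimens identically.

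If the unstained section is dark, run a secondary-only control. Signal there calls for a cross-adsorbed secondary, or Fab blocking for mouse antibodies on mouse tissue. If that is also clean, titrate the primary.

Should thresholding remain unreliable, use spectral unmixing or switch to chromogenic detection with DAB.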